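Anything detected by binding can seem scarce when its binding site is covered. Consider protein purification, in which a histidine tag sticks to a nickel column. Certain positively charged fusion proteins are fully dissolved yet mostly wash through. Their tags may be concealed, although clumping or sticking to other proteins could also explain it.

Or consider thioflavin T, a dye that lights up on amyloid fibrils. Amyloid-beta grown with a non-ionic amphipol polymer gives little light, although electron microscopy shows plentiful fibrils. The polymer possibly blocks the dye. Each time, the material is there and the binder misses it.

Exercise

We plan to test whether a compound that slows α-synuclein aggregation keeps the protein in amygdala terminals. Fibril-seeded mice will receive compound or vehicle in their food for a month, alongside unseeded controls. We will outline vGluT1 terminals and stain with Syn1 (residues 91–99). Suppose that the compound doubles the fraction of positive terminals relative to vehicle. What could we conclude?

Solution

The groups differ in how the target is assembled, and only one site reports its amount. A change in exposure can therefore imitate a change in quantity. Syn1 stands in for the nickel or the dye, and its epitope, at the rim of the fibril core, may become covered during aggregation. Vehicle mice would read falsely low, and the compound could get credit for retaining protein that it had merely kept visible.

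So far, we could claim only more Syn1 staining. To establish depletion and rescue, stain adjacent sections from all three groups with an antibody to a distant epitope, such as C-terminal Syn9027 (130–140). Calculate each antibody's intensity loss against unseeded controls, averaging within animals. Give positive fractions second, since they can differ greatly between antibodies. If the compound preserves protein, it should reduce the loss with both. A benefit confined to Syn1 may reflect less masking.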